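# Staging erythroblasts when heme synthesis is disturbed

## Surface markers and morphology give opposite rankings

Two standard measures of red cell precursor maturation point in opposite directions in a culture model of defective heme synthesis: human HUDEP-2 erythroblasts with R170 mutations in the enzyme ALAS2. After six days of differentiation, mutants have less surface CD71 and CD49d than wild type, which normally signals a later stage. Yet stained slides show a smaller proportion of mature erythroblasts.

These markers alone therefore cannot establish that such cells are more mature, and sorting through identical gates does not guarantee matched stages. It is tempting to distrust CD71, the transferrin receptor, and accept CD49d as confirmation. But one perturbation can shift both markers, so their agreement is not independent evidence.

## Which readout is biased remains open

The mutants make less heme and, in iron-supplemented medium, accumulate excess iron. Iron overload possibly lowers both markers regardless of stage. Alternatively, hemoglobin-poor cells may simply look younger when stained. Bypassing ALAS2 with 1 mM 5-aminolevulinic acid during differentiation increases the share of mature-looking cells, but it also raises hemoglobin, so this rescue does not settle the question.

## Comparing mutant and wild-type cultures

Counting stages on May-Grünwald-Giemsa-stained slides is a workable way to follow maturation without the markers. As a precaution, emphasize nuclear condensation, because cytoplasmic color depends on hemoglobin.

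To check the markers in your system, sort perturbed and control cells, cultured side by side, through one narrow CD71/CD49d gate and compare nuclear size using a DNA stain. A consistent difference means that the gate does not match cells for nuclear maturation.

For transcript comparisons, a workable extra control is wild type harvested early enough to look no more mature than the mutant, such as day-4.5 wild type against day-6 mutants. If a transcript is lower in mutants than in both early and same-day wild type, delayed maturation alone is an unlikely explanation. The populations still contain mixed stages, and this control is not established as equivalent to sorting or for protein, metabolite or cell death assays.

## When to rely on CD71 and CD49d

Marker staging remains appropriate for unperturbed differentiation. Whether the disagreement extends to primary cells, other heme defects, or heme deficiency or iron loading alone is not established, so the markers need validating when such perturbations are studied.

By default, when heme or iron metabolism is disturbed, do not infer greater maturity from lower CD71 and CD49d alone. Count morphological stages alongside flow cytometry, report both, and name the readout behind each claim about maturation.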